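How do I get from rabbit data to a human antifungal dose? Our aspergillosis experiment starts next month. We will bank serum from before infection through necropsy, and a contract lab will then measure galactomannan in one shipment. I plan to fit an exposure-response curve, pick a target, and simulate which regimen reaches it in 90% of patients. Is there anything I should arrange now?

Arrange earlier shipments, because your simulation inherits any error in the target. Rabbits can be persistently galactomannan-positive without infection. They pass for nonresponders, which tends to push the target and your human dose upward. Baseline subtraction is unreliable, and excluding them afterward depletes your groups.

Have serum tested during acclimatization against a prespecified cutoff, with 0.5 as a starting point. Resample positives and replace confirmed ones. Test again within a day before inoculation, and get that report before randomizing. Evidence on frequency is limited, so check your first batch before buying many extras.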